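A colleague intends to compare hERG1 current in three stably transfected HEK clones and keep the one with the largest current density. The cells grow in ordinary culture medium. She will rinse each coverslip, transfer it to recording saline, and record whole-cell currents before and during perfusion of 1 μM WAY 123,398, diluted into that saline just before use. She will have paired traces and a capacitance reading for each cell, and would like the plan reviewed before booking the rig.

The thing to establish about a blocker's dose is whether it will be used under the conditions in which it is known to work. With WAY 123,398, trouble arises when a concentration chosen in saline is put into culture medium. After only 15 minutes at 37°C in serum-free Opti-MEM, 1 μM blocks far less hERG1 current, and a culture assay relying on it can miss a real effect.

Here the drug goes straight into recording saline and is applied fresh to rinsed cells. Those are the conditions in which 1 μM blocks about 90% of the current, so her routine procedure is appropriate.

1. Rinse the coverslip, establish a whole-cell recording in saline, and note the capacitance.
2. Record the baseline. A workable protocol holds the cell at 0 mV for 10 seconds and then measures tail current at −120 mV.
3. Perfuse the freshly diluted drug, and repeat the protocol until the response settles.
4. Subtract the trace in drug from the baseline trace to obtain the drug-sensitive current. A small remaining tail is expected, since block is not quite complete.
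5. Divide the peak amplitude of the subtracted tail by capacitance, and compare these densities across clones, treating every cell in the same way.

Testing drug that has been incubated in medium would tell her about a solution that this experiment never uses. Raising the concentration would gain little additional block and could cost selectivity, because hERG blockers also inhibit related EAG channels at high concentrations.

The plan is approved without changes. She should book the rig and use 1 μM.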